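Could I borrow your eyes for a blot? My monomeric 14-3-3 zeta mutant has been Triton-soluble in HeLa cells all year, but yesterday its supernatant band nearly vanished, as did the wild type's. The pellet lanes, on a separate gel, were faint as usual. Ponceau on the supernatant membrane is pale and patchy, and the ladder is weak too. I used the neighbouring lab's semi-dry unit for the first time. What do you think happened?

The transfer most likely failed. A weak ladder and patchy Ponceau can't come from a change in solubility, and your pellets didn't gain the missing protein. These are the causes I'd consider, likeliest first.

1. Poor contact or uneven wetting best explains the patchiness. Soak the filter papers, use the stack thickness specified for the unit, and roll out each layer. Wet PVDF in methanol first, and equilibrate the gel and membrane in transfer buffer for about 10 minutes.
2. The settings or buffer may not have suited the unit. Ask its owners for theirs, but 15 V for 20 to 30 minutes is a reasonable start for a mini gel on a conventional semi-dry.
3. The protein may have passed through, as 14-3-3 is only about 28 kDa. Shorten the run and use a 0.2 µm membrane.

If you still have the gel, stain it with Coomassie. Plenty of leftover protein points to the first two causes, while an empty gel suggests the third, which a second membrane behind the first would confirm next time.

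Rerun the leftover supernatants beside their pellets on one gel so they share a transfer, ideally on your usual apparatus, and check the Ponceau before blocking.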